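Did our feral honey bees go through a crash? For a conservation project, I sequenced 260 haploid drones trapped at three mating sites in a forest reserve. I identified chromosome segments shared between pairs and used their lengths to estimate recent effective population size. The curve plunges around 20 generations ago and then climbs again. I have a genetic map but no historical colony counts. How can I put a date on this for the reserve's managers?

Test whether close relatives are contributing to the dip before you date it. Drones trapped together may be sons of one queen. Segments whose common ancestor lived under 1.5 generations ago can distort an IBDNe curve around generation 20, even with accurate calls. Although segments from g generations ago average 50/g cM, an artifact's position need not reveal which segments caused it.

1. Call segments with hmmIBD, which suits haploid genomes. Other callers can miss short segments when markers are sparse. If you need one, grid-search its marker-density thresholds in simulations for low, balanced false positive and false negative rates.

2. Leave the minimum near 2 cM. Moving to 4 cM may look smoother, but brothers' long segments remain, while older estimates become less certain or too low.

3. Simulate a population with no crash, using your sample size, recombination rate and marker density, and record its genealogies. Find true segments younger than 1.5 generations. Delete them, along with called segments that overlap them in the same pair. Fit true and called segments both before and after deletion. Improvement in the true set points to relatives, while differences between sets point to calling error.

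4. You cannot age your real segments, so calculate each pair's summed shared length divided by total map length. Brothers share about half, and dropping only near-identical samples misses them. Remove one member of each pair above a threshold and refit, trying values such as 0.5, 0.35 and 0.25. This proxy is unvalidated, and heavy pruning can inflate recent sizes, so calibrate it on your simulations.

5. Give the managers the overall trend, noting that relatives may explain the dip. A crash remains possible, but dating it or claiming recovery needs outside evidence.

This partial explanation rests on limited, idealized parasite simulations, and other labs report mixed results. Use step 3 to check whether it holds for bees.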